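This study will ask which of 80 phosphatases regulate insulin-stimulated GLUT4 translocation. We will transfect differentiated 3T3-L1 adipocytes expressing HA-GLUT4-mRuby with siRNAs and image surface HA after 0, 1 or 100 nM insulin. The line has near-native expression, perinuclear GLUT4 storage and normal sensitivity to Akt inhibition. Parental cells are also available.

Before screening, we will deplete ten established regulators equally in both lines, because those properties cannot exclude false negatives. Responses will be knockdown signal divided by non-targeting signal. At each dose, we will regress reporter responses on parental endogenous GLUT4 responses, and compare surface transferrin receptor likewise.

Acceptance requires a GLUT4 slope near one with replicate-level scatter. If only transferrin receptor agrees, we will screen parental cells. If neither agrees, we will troubleshoot transfection and noise.

Although reporter insensitivity is documented for just one construct, priority negatives will be retested in parental cells.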